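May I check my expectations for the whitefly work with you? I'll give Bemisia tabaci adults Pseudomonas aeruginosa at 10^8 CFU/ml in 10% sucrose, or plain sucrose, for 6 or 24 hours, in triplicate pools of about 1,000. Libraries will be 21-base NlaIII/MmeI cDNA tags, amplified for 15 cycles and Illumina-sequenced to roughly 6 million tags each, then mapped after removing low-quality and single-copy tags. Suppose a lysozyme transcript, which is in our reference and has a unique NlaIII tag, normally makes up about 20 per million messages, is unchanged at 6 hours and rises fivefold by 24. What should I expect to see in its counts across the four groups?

Let's put the arithmetic up first. Twenty per million in six million tags gives us about 120 counts, and a fivefold rise gives about 600. Now we imagine getting the wrong answer from libraries that all looked healthy, and ask where it could have happened.

Could we have sampled too shallowly? Counting noise is about 11 on 120 and 24 on 600, against a difference of 480. Even if only half our reads were usable, we would compare 60 with 300. Depth matters for transcripts below roughly one per million, but ours is well clear of that and of the single-copy filter.

Could library preparation misrepresent this tag without any overall quality check noticing? Digestion, ligation and 15 PCR cycles can favour some sequences, so the absolute count might be off by a factor of two or so. However, we are comparing the same unique tag in every library, so that bias largely cancels. To erase the induction, it would have to differ about fivefold between treatments, and we have no reason to expect that. Ingested bacteria should not dilute the tags appreciably either, because the usual oligo-dT capture excludes most bacterial RNA.

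We should therefore expect roughly 120 counts per library in the 6-hour sucrose, 6-hour bacterial and 24-hour sucrose groups, and roughly 600 in the 24-hour bacterial group. That is about 20, 20, 20 and 100 per million. Pools will scatter somewhat more than counting noise predicts, but the fivefold rise at 24 hours should be clear.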